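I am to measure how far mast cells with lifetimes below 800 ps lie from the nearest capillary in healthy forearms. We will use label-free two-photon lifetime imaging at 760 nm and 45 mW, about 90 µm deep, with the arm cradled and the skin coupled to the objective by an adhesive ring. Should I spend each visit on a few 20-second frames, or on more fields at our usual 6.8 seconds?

Movement is the obvious worry, but the cradle and ring already address it.

What gives me pause is that a cell must shine enough to be noticed before I can classify it. An entry requirement like that removes whichever class is weakest, and matters whenever that class contributes to the answer. In shallow bacterial sequencing, discarding rarely seen sequences as errors also discards real differences, so isolates look too alike.

In living dermis, the vulnerable cells are the long-lifetime ones. Although brighter in unsensitized culture, they are about 2.5 times dimmer in skin, and ordinary frames may well miss some.

But my question concerns only cells below 800 ps, the bright group. A missed long-lifetime cell would never have entered my table, and finding it changes no other cell's distance from a vessel. Longer frames would cost me about two thirds of my fields. I'll keep 6.8 seconds, confirm size, granularity and lifetime as usual, and measure the distances.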